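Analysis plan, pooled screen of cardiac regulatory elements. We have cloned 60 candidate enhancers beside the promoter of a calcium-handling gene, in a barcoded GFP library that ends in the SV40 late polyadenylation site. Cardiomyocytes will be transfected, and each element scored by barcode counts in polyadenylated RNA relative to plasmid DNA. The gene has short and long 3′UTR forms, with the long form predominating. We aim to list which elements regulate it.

Flat scores will mean only that no transcriptional enhancement was detected. An enhancer can also raise mature mRNA by improving cleavage at a weak polyadenylation site, which SV40 hides by processing nearly every transcript. We will therefore build a second library, replacing SV40 entirely with about 100 base pairs around the gene's proximal site. Each element's fold change over promoter alone in that library gives its net effect, and dividing by its SV40 fold change estimates processing. Because this mechanism's generality is uncertain, we will delete hits and measure endogenous isoforms alongside total mRNA.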